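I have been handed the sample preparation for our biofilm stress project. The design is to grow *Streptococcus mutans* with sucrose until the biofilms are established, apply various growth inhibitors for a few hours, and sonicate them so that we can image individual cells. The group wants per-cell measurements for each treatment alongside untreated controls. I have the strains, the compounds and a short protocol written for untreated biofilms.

My first instinct is that inhibited biofilms should fall apart easily, but cells need little growth to change their grip. Stressors such as caffeine and xylitol induce GbpC, a lectin that seems to link cells to the surrounding glucan, and stiffness can roughly double in four hours. The inherited protocol could therefore leave my treated cells in lumps that I cannot measure, perhaps including the strongest responders.

I need to find the most stubborn condition and build the protocol around it. I can't assume our strains and doses will toughen, so I'll run each condition through 4, 8, 12 and 16 chilled cycles of 10 seconds on and 10 off. From a minimum of three transmitted-light images per sample, I'll total the area of everything larger than a pair and divide by the whole cell area, watching for thick clumps that this undercounts.

The lowest cycle number that disperses that condition becomes the rule for all samples. I'll accept it once aggregation is comparably low everywhere and the controls have kept their viability and signal.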